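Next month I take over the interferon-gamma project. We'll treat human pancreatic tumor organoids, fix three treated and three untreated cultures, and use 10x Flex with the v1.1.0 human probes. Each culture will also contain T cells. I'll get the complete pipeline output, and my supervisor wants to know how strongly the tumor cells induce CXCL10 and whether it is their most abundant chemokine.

Those are two separate claims, and the gene matrix alone would make both look too easy. With these cultures and this probe set, a single probe can account for almost the entire sum. I could think I had several agreeing measurements when I really had one.

For induction, I'll go to the raw probe-by-barcode file and total each probe by cell type and culture. I'll compare their contributions, then their library-normalized treated-to-control ratios. Matching ratios mean I can stay with the sums, however lopsided the counts. I'll use RT-qPCR if the ratios diverge beyond replicate scatter, if weak probes are too sparse, or if cells that should be negative show clearly more than ambient signal. Sparse counts are a real possibility in the untreated cultures.

I could discard probes under 20% of their gene's top mean and average the others, but that isn't proven more accurate. A weak probe might be reporting a minor isoform.

Neither approach guarantees that different chemokines are detected equally. I'll reserve sorted tumor cells and confirm the ranking with calibrated digital PCR.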